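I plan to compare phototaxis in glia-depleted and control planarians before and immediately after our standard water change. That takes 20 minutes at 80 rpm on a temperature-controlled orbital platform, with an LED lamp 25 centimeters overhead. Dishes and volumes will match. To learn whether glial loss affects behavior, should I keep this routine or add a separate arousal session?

Best answer: Many would worry about the lamp warming the water, but your platform controls temperature.

With any test of a supporting cell, I ask whether the animals are too comfortable, because a capacity needed only during hard work looks useless without it. Planarians lacking glia can seek darkness nearly normally when rested, and struggle only after prolonged stimulation. That error requires a protocol with no sustained load in it.

Your water change already supplies one. Twenty minutes at that speed under direct light is the sort of treatment that exposes the deficit, and you have a measurement on either side of it. Keep the routine, skip the extra session, and compare how much the two groups change.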